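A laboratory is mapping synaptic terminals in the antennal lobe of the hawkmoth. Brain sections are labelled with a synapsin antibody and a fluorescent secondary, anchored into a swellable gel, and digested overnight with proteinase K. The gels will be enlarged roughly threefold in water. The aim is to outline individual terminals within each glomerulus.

If a fraction f of the dye survives processing, expansion by E leaves f/E³ of the original brightness, at most 1/27 here. E is needed for resolution, so add dye instead. Digestion can spare epitopes and primary fragments, which fresh antibodies may bind. Therefore, wash out the protease with PBS, repeat the primary at its original concentration and duration, wash, repeat the secondary, and wash before expanding. Allow at least four extra days. Support is qualitative and comes from honeybees, so check the gain against a once-stained moth gel.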